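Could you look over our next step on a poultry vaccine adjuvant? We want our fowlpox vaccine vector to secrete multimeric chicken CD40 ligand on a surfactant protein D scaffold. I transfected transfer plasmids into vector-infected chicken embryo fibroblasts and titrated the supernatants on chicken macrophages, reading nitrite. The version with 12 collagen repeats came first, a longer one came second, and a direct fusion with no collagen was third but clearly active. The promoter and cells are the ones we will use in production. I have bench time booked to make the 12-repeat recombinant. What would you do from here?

Use that time to make a collagen-free recombinant as well, and postpone the choice until you have both viruses. Collagen-containing SP-D fusions can lead after transfection and then be poorly expressed from the viral genome, even with the same cassette and cells. The loss can be enough to reverse the order. Your runner-up is weak insurance, because both collagen versions could fail together.

The evidence is limited to one fusion partner in Copenhagen vaccinia, and the cause is unknown. In fowlpox it is an untested risk, which this plan checks directly.

1. Add versions with a flexible linker between the coiled coil and the ligand to one more quick screen. A linker can improve the collagen-free design. Keep the N-terminal peptide and coiled coil, which support oligomerisation without collagen. Freeze the supernatants.
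2. Build the best collagen-containing and best collagen-free designs in parallel, even if the latter still trails.
3. Verify both inserts by sequencing and titre the stocks. Infect fibroblasts side by side at the same multiplicity, include empty vector, and harvest together. Repeat independently.
4. Titrate these supernatants on macrophages beside the frozen ones. Score the dilution factor that gives a fixed nitrite signal below saturation and above the empty-vector background. Compare the ratio between designs after infection with the ratio after transfection.
5. Run a reducing immunoblot of equal supernatant volumes against a shared epitope. A faint band points to low yield, while a normal band with little activity suggests poor function or assembly. A non-reducing blot shows only disulfide-linked multimers.
6. Take forward the virus with reproducibly higher activity per volume, after confirming that it grows like the empty vector.

More transfection replicates or a potency comparison at equal protein concentration would not settle this. Neither tells you how much protein the finished vector will secrete.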